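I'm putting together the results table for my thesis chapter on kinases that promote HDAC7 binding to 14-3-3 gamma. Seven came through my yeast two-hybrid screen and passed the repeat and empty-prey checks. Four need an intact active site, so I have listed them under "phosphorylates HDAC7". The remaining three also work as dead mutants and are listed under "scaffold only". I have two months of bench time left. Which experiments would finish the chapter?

Change both headings first. Scaffolding can sustain growth by itself even when the same kinase also phosphorylates HDAC7, so your three belong under "phosphorylation undetermined". The four have shown only that they need activity in yeast.

Spend most of your time classifying all seven in human cells. Give each three replicated conditions: HDAC7 plus active kinase, HDAC7 plus equally expressed dead kinase, and HDAC7 plus vector. For phosphorylation, take the ratio of phosphoprotein stain to total protein in the immunoprecipitated HDAC7 band. For binding, pass equivalent lysates over recombinant 14-3-3 gamma resin and take the ratio of retained to input HDAC7.

A kinase earns the heading "candidate" if its active form increases both ratios over each control by more than experimental variation. That can happen in either of your groups. Enter the others as "not detected", because existing phosphates may swamp one new site.

If time remains, test kinase–prey association by co-immunoprecipitation and titrate active and dead candidates in a MEF2 reporter assay. Explain in your discussion that assigning the site would need a non-phosphorylatable HDAC7 mutant.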